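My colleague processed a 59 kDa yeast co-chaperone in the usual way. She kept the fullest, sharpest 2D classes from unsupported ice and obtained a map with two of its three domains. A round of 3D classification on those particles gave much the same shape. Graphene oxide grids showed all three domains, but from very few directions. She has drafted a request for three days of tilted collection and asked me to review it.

The request is premature. Choosing the fullest classes selected the commonest species, and any three-domain molecules may have left with the rejects. Her 3D run never saw those rejects, and 3D sorting can miss an intact minority anyway.

I recommend reversing her selection. Starting from all unsupported picks, she should discard the populous two-domain classes and divide what remains into more 2D classes, adjusting and repeating until no further complete views turn up. The separately processed graphene oxide averages will show her what the third domain looks like. Any class showing it along with secondary structure is worth keeping, however small.

If those particles fill the angular gaps, she can pool them with the intact graphene oxide set, remove duplicates and refine. Directional resolution should improve, and fading of the third domain would call for tighter selection.

Success is uncertain, since support for this comes from a single protein. If she finds no complementary views, I would back a short 30–35° trial, extended only if the map gains enough to justify the lost signal.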